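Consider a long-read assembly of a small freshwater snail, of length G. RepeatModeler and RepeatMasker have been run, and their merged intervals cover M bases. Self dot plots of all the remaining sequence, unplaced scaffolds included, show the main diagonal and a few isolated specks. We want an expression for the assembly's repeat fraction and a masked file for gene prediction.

Repeats arise as dispersed copies or adjacent ones. Library discovery targets the former, and RepeatMasker adds short tandem units, so long satellite arrays can escape. If they occupy T bases outside the mask, the repeat fraction is (M + T)/G, and finding T takes a separate tandem search.

Adjacent copies align to each other at multiples of their period, drawing parallel diagonals or solid blocks in a dot plot. Here the entire remainder shows neither, so T is negligible. Report M/G, softmask with the existing intervals, and proceed to gene prediction.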